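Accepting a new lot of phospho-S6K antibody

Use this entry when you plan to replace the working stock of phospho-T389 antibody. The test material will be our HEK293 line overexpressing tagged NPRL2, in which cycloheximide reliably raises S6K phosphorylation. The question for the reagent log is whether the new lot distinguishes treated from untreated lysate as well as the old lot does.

1. Confirm the purpose. Cycloheximide confounds claims about amino acid sensing because it also stops replacement of short-lived proteins, including mTORC1 inhibitors. An antibody check claims no mechanism, so the drug is a suitable positive control.
2. Prepare drug and vehicle lysates as usual. Tagged NPRL2 may fall, but whether that contributes to the signal doesn't matter here.
3. Probe identical blots with each lot, and normalize to total S6K to allow for loading.
4. Accept the new lot if it shows the increase as clearly as the old one.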